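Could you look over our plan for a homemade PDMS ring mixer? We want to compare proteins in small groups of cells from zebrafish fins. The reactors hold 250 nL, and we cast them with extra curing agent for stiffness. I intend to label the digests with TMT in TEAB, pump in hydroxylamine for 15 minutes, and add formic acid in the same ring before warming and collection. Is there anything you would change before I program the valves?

Yes, put Tris in the quencher line and extend that step to about an hour. Hydroxylamine is routine in tubes, but when formic acid joins it inside PDMS, the channels darken and bubbles develop. Those bubbles can block circulation or move your sample. Tris uses up the remaining TMT through its primary amine and prevents the trouble, even with TEAB and 5% formic acid in the mixture.

This behavior is known from one chip design. Its severity with your geometry and stiffer formulation isn't established, but don't count on either to protect you. For reference, 20 nL of a 200 mM Tris solution works in chambers of roughly 100 nL.

If you have a reason to retain hydroxylamine, check it on a spare mixer first. Fill blank rings with labeling buffer, give half of them hydroxylamine, and give the others the same volume of Tris. Incubate, acidify and warm all of them alike, then compare bubbling and darkening. Otherwise, program the valves for labeling, an hour with Tris, and finally the acid.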